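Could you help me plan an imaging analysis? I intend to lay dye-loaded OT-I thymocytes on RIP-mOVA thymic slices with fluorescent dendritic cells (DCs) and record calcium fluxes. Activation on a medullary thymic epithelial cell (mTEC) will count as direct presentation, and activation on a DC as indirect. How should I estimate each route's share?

First establish that DC contacts deserve the name "indirect". Ova should be confined to mature mTECs, but in RIP-mOVA, ordinary RT-qPCR detects it in several medullary antigen-presenting subsets. That could reflect antisense RNA or real OVA production, and imaging cannot tell which.

Sort DCs and mature mTECs, then run Ova RT-qPCR with no-reverse-transcriptase and nontransgenic controls, plus an epithelial marker for carryover. If DCs are positive beyond carryover, report activation by partner cell only. Call the DC share indirect once you have excluded sense expression, or use RIP-OVAhi, where only mature mTECs test positive, if secreted antigen suits you.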